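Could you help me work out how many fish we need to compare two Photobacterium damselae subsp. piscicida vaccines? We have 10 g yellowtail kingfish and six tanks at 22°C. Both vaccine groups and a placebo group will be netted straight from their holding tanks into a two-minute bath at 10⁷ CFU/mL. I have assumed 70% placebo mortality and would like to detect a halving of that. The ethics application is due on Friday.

Secure that 70% first. Intact kingfish die infrequently and erratically after brief baths, even at 10⁷ CFU/mL, so adjusting concentration probably won't help. Request approval for one 1–2 mm tail cut per fish, under anesthesia just before immersion, which makes mortality dose-dependent. Evidence is limited, so pilot 10⁴–10⁷ CFU/mL in cut and intact fish. Choose a dose killing 60–80% of cut fish, and calculate sample size from that mortality. Mark all three groups and divide each equally among your six tanks, since uninjured fish rarely catch this from tankmates. Cut fish might, so include cut, sterile-bath controls.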